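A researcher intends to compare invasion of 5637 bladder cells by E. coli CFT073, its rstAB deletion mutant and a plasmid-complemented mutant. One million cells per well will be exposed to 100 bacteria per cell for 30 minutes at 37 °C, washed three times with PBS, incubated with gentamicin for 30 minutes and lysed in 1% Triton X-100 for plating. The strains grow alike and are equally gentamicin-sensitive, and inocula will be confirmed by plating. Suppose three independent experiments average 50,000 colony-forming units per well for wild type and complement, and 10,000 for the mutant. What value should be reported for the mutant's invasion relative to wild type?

I picture myself as one of these bacteria, landing on the monolayer. I have thirty minutes to attach and get inside, then come the washes and thirty minutes of gentamicin. Once inside, I have little time to multiply or be killed, so my count should mostly reflect entry, provided my host stays attached and intact.

That proviso deserves thought, because CFT073 makes haemolysin. If my host is permeabilised, gentamicin can reach me, and if it detaches, I am washed away. Could the strains differ enough in this? To produce the whole result, the mutant would have to lose about 80% of the infected cells that wild type leaves intact. Haemolysin damage builds with time, and here most bacteria are removed after half an hour, with the remaining external ones then killed. Some injury is possible at this dose, but such extensive extra destruction by the deletion mutant is unlikely. If the deletion instead reduces toxicity, wild type would lose more hosts and the invasion defect would be understated.

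If I stayed outside, might I survive the fairly short gentamicin treatment? At the usual high concentration, after three washes, few of us would. The strains are also equally sensitive, so differential killing is a poor explanation for a fivefold gap.

Finally, I meet Triton and wait to be plated. My outer membrane normally tolerates this well, and nothing given suggests that the mutant has an envelope defect severe enough to kill four in five during routine lysis.

I would report the mutant's invasion as 10,000 divided by 50,000, or 20% of wild type, a fivefold reduction, with complementation restoring it to 100%. Against an inoculum of 100 million bacteria per well, the recoveries are 0.01% and 0.05%. This measures overall invasion, including any contribution from reduced attachment.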